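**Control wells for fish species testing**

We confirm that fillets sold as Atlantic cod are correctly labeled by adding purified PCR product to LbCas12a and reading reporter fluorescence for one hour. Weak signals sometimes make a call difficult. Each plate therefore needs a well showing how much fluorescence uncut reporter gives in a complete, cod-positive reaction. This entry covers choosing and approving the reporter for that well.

1. Order a short reporter with locked nucleic acid (LNA) at all positions. Fully phosphorothioate and fully 2′-O-methyl versions are unsuitable because activated LbCas12a cleaves them, inflating the background and hiding weak positives.
2. Decline cheaper LNA and DNA mixtures. They are cut more slowly or at preferred sites, but they are still cut.
3. Combine 50 nM enzyme, 50 nM guide and 20 nM cod target at 37 °C, since strong activation exposes small leaks.
4. Read candidate and DNA reporters separately at 200 nM, with and without target, for two hours, so that the check outlasts the assay.
5. Calculate the cleaved fraction as (F − F0)/(Fmax − F0). F and F0 are the reporter's signals with and without target, and Fmax comes from equimolar, fully digested DNA reporter with matching labels. Require zero within noise while DNA rises strongly.
6. Confirm on a denaturing gel that no fragments form, because slight cleavage is easily missed by fluorescence.
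7. Repeat these checks before adopting crude fillet extracts or another enzyme. The evidence is limited, and laboratories disagree.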